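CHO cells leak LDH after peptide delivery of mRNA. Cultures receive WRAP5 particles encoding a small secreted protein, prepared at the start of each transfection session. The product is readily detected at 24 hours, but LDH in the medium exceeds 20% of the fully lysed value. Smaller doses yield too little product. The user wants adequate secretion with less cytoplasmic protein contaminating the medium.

Readings like these arise when damaged membranes let cytoplasmic enzymes escape, probably through the action of excess free peptide. Remaking the particles is unlikely to help, because new preparations can be harsher than stored ones. After 30–90 days at 4 °C, assembled particles may cause little leakage yet retain good expression.

To try this remedy, allow 3 nmol of WRAP5 for each microgram of mRNA, giving charge ratio 5. Add mRNA to an equal volume of peptide, both in 5% glucose. Follow a 30-minute incubation with five minutes of sonication, then refrigerate the mixture for a month. Verify a diameter of 50–90 nm by light scattering.

To confirm the remedy, dose neighboring wells with stored and same-day particles. Withhold serum for four hours, then bring it to 10%. At 24 hours, assay the product and compute 100 × (treated − untreated) ÷ (lysed − untreated) for LDH. Accept the stored batch if leakage is lower and yield is sufficient. If both disappear, suspect material loss.

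This advice rests on sparse HeLa evidence and may not hold for CHO cells.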